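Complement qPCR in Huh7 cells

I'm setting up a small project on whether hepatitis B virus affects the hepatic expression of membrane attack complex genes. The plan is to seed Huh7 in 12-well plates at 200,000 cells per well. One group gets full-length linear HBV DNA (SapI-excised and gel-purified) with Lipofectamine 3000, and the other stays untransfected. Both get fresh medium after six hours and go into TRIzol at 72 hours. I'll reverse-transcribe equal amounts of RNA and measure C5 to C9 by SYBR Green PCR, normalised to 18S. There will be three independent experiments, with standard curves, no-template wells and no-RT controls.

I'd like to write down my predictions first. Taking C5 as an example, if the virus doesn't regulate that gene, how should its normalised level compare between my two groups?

My two groups differ in lipid and foreign DNA as well as HBV, so I need to ask whether delivery alone would move C5. The usual concern comes from cells such as macrophages and fibroblasts, where cytosolic DNA triggers a strong interferon and cytokine response. That depends on working cGAS–STING signalling, which is very weak in Huh7. C5 is also constitutively expressed by liver cells and is not a strongly induced interferon target. With the complexes removed at six hours and harvest nearly three days later, a large inflammatory shift seems unlikely.

Next I ask whether the method suits this material. Transfection of SapI-released genomes was developed in hepatoma cells and relies on their ability to circularise the DNA and supply liver transcription factors, both of which Huh7 can do. Normalising to 18S assumes a similar proportion of messenger to ribosomal RNA in both groups. Substantial toxicity could upset that, or leave one group less confluent and alter its liver gene expression. At this seeding density, though, both should be around confluence by harvest unless there is visible cell loss. I would expect any residual effect to be tens of percent, as a rough estimate, which matters for a subtle result but would hardly explain a severalfold one.

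If HBV does not regulate C5, I would predict about the same normalised level in both groups, with a ratio near 1 and a ΔΔCt near zero, give or take roughly half a cycle. I would check that confluence and 18S Ct values match, and confirm HBsAg or HBeAg secretion so that a flat result is meaningful. Before attributing a difference to HBV, particularly a modest one, I would compare it with cells given the same amount of similarly purified, nonviral linear DNA.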